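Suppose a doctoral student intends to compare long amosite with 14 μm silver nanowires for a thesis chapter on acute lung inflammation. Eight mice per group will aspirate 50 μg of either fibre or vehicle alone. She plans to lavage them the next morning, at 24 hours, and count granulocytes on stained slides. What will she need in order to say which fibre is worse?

Start from what reaches the slide. The count equals the free airspace granulocytes multiplied by the fraction recovered. Neither term measures interstitial thickening or infiltrates around airways and vessels, so count and injury need not move together. Here they can part ways, with amosite producing worse lesions but fewer recovered granulocytes.

Either term could be responsible, as could scatter in animals or dosing. Recovery might fall in congested lung, or asbestos might simply recruit fewer granulocytes while doing other harm.

Separating these requires an unwashed reference. She should lavage one lung per mouse, record the returned volume, score the opposite lung blind for lesions, and stain both for neutrophils. I would come to doubt the count if washing left a larger share behind after amosite. Scarce neutrophils even in unwashed amosite lung would move me towards accepting it as a measure of influx alone.

Clear agreement between counts and lesions would persuade me that lavage is enough. Otherwise, she should try giving two separate rankings and leave the pair unresolved.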